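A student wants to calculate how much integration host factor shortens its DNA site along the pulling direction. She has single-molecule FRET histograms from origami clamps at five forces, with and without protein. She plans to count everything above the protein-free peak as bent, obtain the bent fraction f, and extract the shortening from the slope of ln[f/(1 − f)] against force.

**What could bias the slope?** Protein and origami together can generate middle-FRET background. Counting a background fraction m as bent adds m(1 − f), understating the shortening.

**Which measurement comes first?** She should measure the same labelled duplex with protein but without origami, under matched conditions.

**When should she refit, and how?** If the density is absent there but persists on origami across sequences, proteins and forces, including zero, she should add a Gaussian with its area fixed from well-resolved, normalised histograms. The remaining areas give f = A_bent/(A_bent + A_unbent).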